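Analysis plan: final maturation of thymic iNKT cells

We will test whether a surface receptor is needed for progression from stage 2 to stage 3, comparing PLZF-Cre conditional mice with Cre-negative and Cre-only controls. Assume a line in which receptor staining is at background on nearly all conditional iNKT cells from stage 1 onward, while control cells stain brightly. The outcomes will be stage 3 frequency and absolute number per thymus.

We will analyze this line as a true knockout for the transition. A normal PLZF-Cre phenotype can mislead when protein persists into the step being tested, as CD122 does after late, partial Il2rb deletion. Here the receptor is already absent a full stage beforehand, so the standard comparison applies.

Using the mouse as the unit, we will estimate differences from each control group with confidence intervals. A clear reduction against both will be reported as a role for the receptor. Intervals excluding a meaningful reduction will be reported as showing that this transition proceeds without it.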